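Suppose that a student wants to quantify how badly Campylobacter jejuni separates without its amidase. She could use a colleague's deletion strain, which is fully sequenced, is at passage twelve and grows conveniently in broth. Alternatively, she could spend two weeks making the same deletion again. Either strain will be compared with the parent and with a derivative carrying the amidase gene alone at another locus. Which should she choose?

An effect on downstream genes is the familiar objection to a deletion, but the complemented derivative will test for that either way.

The options differ in how long the cells have been cultured without the gene. A strain's present condition need not reveal the original harm, because populations can adapt, sometimes leaving no trace that sequencing finds.

For this mutant, about five passages can improve growth markedly and leave only short chains. The reason has not been established. The colleague's strain is thus likely to understate the defect, and could persuade her that the enzyme has a minor role. Successful complementation would not expose the error, since it would also repair a diminished defect.

She should make the deletion again, freezing several independent isolates immediately and keeping the tiny, tacky colonies. She should measure them on plates at once, because fresh mutants may not grow in broth, and record all chain lengths by light microscopy with little handling. She should then take the isolates and parent through twelve passages, matching the older strain, and compare early and late stocks directly. If the longest chains vanish, she reports both states, with the earliest as her best estimate of severity.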